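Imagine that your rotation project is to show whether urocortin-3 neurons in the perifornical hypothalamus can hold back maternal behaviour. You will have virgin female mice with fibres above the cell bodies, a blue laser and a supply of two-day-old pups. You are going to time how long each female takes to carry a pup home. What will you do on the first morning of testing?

Turn the laser on for the first pup she ever meets as a test animal, and keep her away from pups until then. You'll want to collect a baseline, but after just one unstimulated test she will retrieve promptly despite activation, probably because she has learned to parent. You would wrongly conclude that your neurons do nothing.

One schedule that works is ON, OFF, ON, with fluorophore controls getting exactly the same treatment. Expect the controls to improve and your stimulated females to trail mainly in session three. So cross the baseline off your calendar.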